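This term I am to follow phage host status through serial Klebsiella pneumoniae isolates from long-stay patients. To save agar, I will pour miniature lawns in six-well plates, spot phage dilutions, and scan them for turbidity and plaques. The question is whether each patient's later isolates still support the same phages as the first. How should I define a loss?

Losing plaques won't be enough if an opaque zone remains. Some clinical K. pneumoniae with that pattern still increase phage titres in broth, though most cannot be shown to, and scanning won't separate them.

Each such pair gets replicate LB cultures at 0.1 phage per cell, shaken for 24 hours at 37 °C, plus phage-only, isolate-only and propagation-strain controls. I'll compare starting and final supernatant titres on the propagation strain. A rise won't tell me whether stock, variant or prophage multiplied. I'll mark consistent rises separately on the timeline, and score loss under these conditions only when amplification is undetected.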